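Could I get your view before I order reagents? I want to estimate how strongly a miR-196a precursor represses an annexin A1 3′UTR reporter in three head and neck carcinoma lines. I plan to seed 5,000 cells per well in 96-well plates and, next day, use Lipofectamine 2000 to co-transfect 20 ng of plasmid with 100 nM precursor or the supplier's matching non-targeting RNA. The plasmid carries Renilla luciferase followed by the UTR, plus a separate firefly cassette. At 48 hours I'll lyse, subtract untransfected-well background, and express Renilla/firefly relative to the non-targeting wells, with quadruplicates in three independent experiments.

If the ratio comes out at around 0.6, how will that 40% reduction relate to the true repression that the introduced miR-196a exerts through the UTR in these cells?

The comparison wells receive the same plasmid, lipid and RNA dose, so the main difference is the RNA sequence. Because both luciferases sit on one plasmid, differences in delivery and cell number largely divide out.

The first concern is that 100 nM is a generous dose and could disturb expression generally. However, stress from the RNA load also affects the non-targeting wells, and a general fall in translation affects both luciferases. What would survive both normalizations is a sequence-dependent effect on one cassette, such as a chance site in a luciferase transcript or an indirect change in promoter activity. To explain the whole result, it would have to lower Renilla selectively by 40% or raise firefly by about 67%. A small contribution is plausible, but one that large is much less likely than repression through a UTR carrying a candidate site.

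The second concern is endogenous miR-196a, which may already repress the reporter in control wells. That would leave less room for further repression and could make the lines differ, but the quantity sought is the additional effect of the introduced RNA, so this is the appropriate baseline. The control RNA might relieve some endogenous repression by competing for Argonaute, although materially inflating the result would require both strong existing repression and substantial displacement.

A ratio of 0.6 should therefore be a fair estimate of the true effect: roughly 40% repression by the introduced miR-196a at this dose and at 48 hours, with no large bias expected in either direction. The reagents can be ordered as planned. A seed-site mutant reporter would be useful if the effect is to be assigned to a particular binding site, and the percentage need not carry over to endogenous annexin A1 protein.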